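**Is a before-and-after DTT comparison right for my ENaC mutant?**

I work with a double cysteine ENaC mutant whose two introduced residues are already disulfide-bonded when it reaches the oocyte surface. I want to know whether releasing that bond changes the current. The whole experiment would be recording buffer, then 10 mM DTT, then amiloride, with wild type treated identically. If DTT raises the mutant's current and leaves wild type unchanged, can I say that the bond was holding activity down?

**Best answer**

Yes, that is the ordinary reading, and it fits your design.

The comparison with wild type becomes misleading when people apply peroxide to create a bond and then treat lost current as proof that it formed. With ENaC in oocytes, one engineered cysteine can be enough to make peroxide substantially more inhibitory, and the current does not return in DTT. In that experiment, a double mutant can be strongly inhibited without its two cysteines ever joining.

Your channels arrive with the bond in place, and none of your solutions contains peroxide. However peroxide produces that extra inhibition, it has no opportunity to do so here. You are measuring what happens when an existing bond is reduced, and the wild-type recordings cover the effect of DTT on the native channel.

Go ahead with the sequence you describe. Subtract the current left in amiloride, divide the current after DTT by the current before it for each oocyte, and compare the two groups. Report a rise confined to the mutant as relief of inhibition on reducing the bond.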